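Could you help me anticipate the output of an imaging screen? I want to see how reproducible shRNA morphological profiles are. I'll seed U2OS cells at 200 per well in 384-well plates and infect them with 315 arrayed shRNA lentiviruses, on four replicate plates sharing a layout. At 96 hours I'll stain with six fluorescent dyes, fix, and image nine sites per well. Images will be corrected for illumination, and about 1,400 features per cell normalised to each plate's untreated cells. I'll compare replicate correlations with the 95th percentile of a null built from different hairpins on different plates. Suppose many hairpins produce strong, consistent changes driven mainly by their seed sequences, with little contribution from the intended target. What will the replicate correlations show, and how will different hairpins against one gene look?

Expect high replicate correlations for the hairpins with strong effects, with many exceeding the 95th percentile of your null. Different hairpins against the same gene will usually look dissimilar, correlating little better than unrelated hairpins. Those that share a seed should resemble one another even when their intended targets differ.

The seed, roughly nucleotides 2–8 of the guide strand, lets a hairpin repress many transcripts through short matches in their 3′ untranslated regions, much as a microRNA does. The same hairpin represses the same set on every plate, so it produces a reproducible morphology. Two hairpins against one gene generally carry different seeds and therefore repress different sets. Their shared knockdown contributes little under your assumption, leaving little to make their profiles agree.

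The shared layout does raise the question of whether replicates would match simply because they occupy the same well. Edge evaporation, for example, could add some similarity that plate-wide normalisation would leave behind. That could lift weak hairpins over the threshold, so the exact passing percentage may be somewhat generous. To account for the overall pattern, however, position would have to dominate the profiles, and you have specified strong changes driven mainly by seeds. Those hairpins would still correlate if moved to other wells, and hairpins against one gene would still disagree.

On a plot of the correlations, you should therefore see the same-hairpin distribution shifted well to the right, with the same-gene, different-hairpin distribution largely overlapping the null. Same-seed pairs, if your 315 hairpins include enough of them, should also shift right, though usually less than true replicates. Hairpins with little effect will tend to sit nearer the null.

The screen will show that each active hairpin has a reproducible profile, and that this profile mostly reports its seed sequence and says little about the function of its intended target.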